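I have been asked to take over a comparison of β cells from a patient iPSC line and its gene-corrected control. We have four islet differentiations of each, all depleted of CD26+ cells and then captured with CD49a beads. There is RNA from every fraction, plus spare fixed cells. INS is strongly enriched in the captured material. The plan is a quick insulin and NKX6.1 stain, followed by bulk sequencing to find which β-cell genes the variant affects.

My second antibody needs to be somatostatin. δ cells can follow β cells through this sort, perhaps making up a sixth of the product. NKX6.1 would leave them unnamed, and high INS does not exclude them. Findings differ among labs, so I must measure our own preparations.

I will plate each sparsely, stain for insulin, somatostatin and DAPI, and classify about 500 cells as insulin-only, somatostatin-only, both or neither. Dividing by all nuclei, the first class estimates β purity and the second δ carryover, each with a 95% margin of 1.96 × √(p(1−p)/n) for fraction p among n cells. Double-positives count as polyhormonal.

Next I will run INS, GCG and SST qPCR on the CD26+, CD49a+ and flow-through RNA. An SST peak in the captured cells would support co-purification. Many double-negatives or persistent GCG would call for SLC18A1 and glucagon staining.

Unequal δ fractions could masquerade as a genotype effect, particularly for SST and HHEX. If carryover is substantial, I will label the samples β-enriched with δ cells and model the fraction as a covariate, replication permitting. Key hits get co-stained against both hormones.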